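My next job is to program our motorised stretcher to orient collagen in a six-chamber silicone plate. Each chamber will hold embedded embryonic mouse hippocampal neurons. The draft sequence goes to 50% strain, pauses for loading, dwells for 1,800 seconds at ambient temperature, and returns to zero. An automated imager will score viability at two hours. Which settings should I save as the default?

That dwell would leave few neurons by day 3, even though the imager would score most as alive at two hours. I can't count on a gentler return stroke, because it is unknown whether the movement or the wait does the killing. Returning to zero while the collagen is partly liquid both aligns it and preserves the cells. I'll save a dwell of about 300 seconds, confirming that short fibrils have appeared by then. Viability scoring moves to day 3, with staining and a metabolic assay against an unstretched plate held equally briefly.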